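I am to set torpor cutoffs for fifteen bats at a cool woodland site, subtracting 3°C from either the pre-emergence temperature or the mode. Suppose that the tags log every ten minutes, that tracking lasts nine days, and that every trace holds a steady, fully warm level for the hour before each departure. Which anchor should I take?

Both options let the animal supply its own standard. That goes wrong when the state I am trying to detect pulls the standard along with it, shrinking the apparent change. In a cool wood, bats can stay cold for days, putting the mode inside torpor, and some have cold skin at emergence too. Either anchor would then undercount torpor, and I would turn to the 80th percentile minus 3°C, checking that it was warm.

But the pre-emergence anchor fails only if the bat hasn't warmed by then. These traces all have a warm plateau before every departure, so that reading is just what it claims to be. The mode has no such guarantee, since most of the day could still be cold. I'll take each bat's pre-emergence temperature, subtract 3°C, and score two or more consecutive readings below that as torpor.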